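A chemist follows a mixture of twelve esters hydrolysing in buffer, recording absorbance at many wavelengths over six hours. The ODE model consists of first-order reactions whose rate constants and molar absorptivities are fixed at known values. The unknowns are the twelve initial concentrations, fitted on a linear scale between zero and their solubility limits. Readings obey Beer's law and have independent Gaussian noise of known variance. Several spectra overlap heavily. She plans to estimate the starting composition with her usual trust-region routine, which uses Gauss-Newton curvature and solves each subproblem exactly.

The right step depends on how faithful the quadratic model is. When unknown rate constants enter nonlinearly, Gauss-Newton, BFGS and SR1 only approximate the Hessian. Exact steps then usually give fewer successful starts per gradient evaluation than steps in the gradient–Newton plane, probably because they follow curvature errors. Evidence for that is mixed, so such fits deserve a pilot of both solvers from identical starts.

Here the concentrations obey dx/dt = Kx with K known, so x(t) = exp(Kt)x(0). Absorbance is linear in x, and therefore in the unknown initial concentrations c. Stacking the readings and dividing each by its noise standard deviation gives y = Ac + ε, with A constant.

Up to a constant, the negative log-likelihood is f(c) = ½‖Ac − y‖². Its gradient is g = Aᵀ(Ac − y), and for any step s,

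f(c + s) = f(c) + gᵀs + ½sᵀAᵀAs.

There is no remainder, and the Gauss-Newton matrix AᵀA is the true Hessian. The solver has no curvature error to follow.

She should proceed as planned, minimizing this expression exactly within the radius and bounds. The problem is convex, so one converged start suffices, although spectral overlap will widen her uncertainties. As a check, actual and predicted decreases in f should agree to numerical accuracy.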